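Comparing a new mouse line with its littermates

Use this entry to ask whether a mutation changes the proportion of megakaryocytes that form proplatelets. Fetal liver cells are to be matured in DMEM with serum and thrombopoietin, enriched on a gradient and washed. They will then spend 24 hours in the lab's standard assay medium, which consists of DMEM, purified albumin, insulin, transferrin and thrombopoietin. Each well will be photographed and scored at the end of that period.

This assay can lose proplatelet-forming cells when mature mouse megakaryocytes remain in serum for the final day. Not all laboratories find such a loss, so a group whose assay medium contains serum should compare it with a serum-free version, checking counts and viability, before changing its routine. Our assay medium contains no serum, and the cells are washed before entering it. There is nothing to remove, and the standard procedure applies.

1. Prepare a separate cell suspension from each liver, and keep tissue for genotyping. Separate cultures let each embryo serve as a biological replicate.
2. Culture for 96 hours in DMEM with serum and 50 ng/mL thrombopoietin. Serum belongs in this step, because the concern above applies to cells that have already matured.
3. Enrich the megakaryocytes on the density gradient, collecting the same fraction from every sample. Different fractions contain cells of different sizes, which could be mistaken for an effect of genotype.
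4. Wash gently and resuspend in assay medium. These large cells are fragile, and the wash limits carryover from earlier steps.
5. Seed all wells at the same density, using one batch of medium. Both genotypes then have equal crowding and equal thrombopoietin.
6. Incubate for 24 hours, and move the plates carefully, because proplatelets break easily.
7. Photograph fields at preset positions and code the images, so that the scorer cannot favor either genotype.
8. Record live megakaryocytes and proplatelet-bearing megakaryocytes in each well. Calculate the percentage as 100 times the proplatelet-bearing count divided by the live count. Report the counts as well, since a mutation that kills round cells could otherwise appear to promote formation.
9. Average the wells from each embryo, because they are not independent samples.

Compare mutants with their littermates on those averages, using the standard assay medium unchanged.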